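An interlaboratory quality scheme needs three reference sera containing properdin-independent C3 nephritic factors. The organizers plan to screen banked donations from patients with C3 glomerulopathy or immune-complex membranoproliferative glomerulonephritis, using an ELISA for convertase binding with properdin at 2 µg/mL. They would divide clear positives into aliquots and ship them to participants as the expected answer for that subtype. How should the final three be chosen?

Reference sera must be chosen by what they do. The proposed screen also admits most properdin-inhibited sera, whose binding is merely reduced at this concentration. Such material would be negative in participants' whole-serum functional assays, and competent laboratories would appear to fail.

Combine each candidate with an equal volume of normal serum. Perform the two-step rabbit erythrocyte hemolytic assay twice, once untreated and once with properdin blocked by Salp20 at 6.25 µg/mL of undiluted serum. Read the former at 30 and 40 minutes and the latter at 50 and 60, each relative to similarly treated pooled normal serum. Positivity begins three standard deviations above that condition's healthy donor mean. Remove outlying donors first, because healthy people can have this activity.

A binding titration at zero and 0.5–4 µg/mL properdin makes a useful addition to the certificate. Independent sera decline less steeply than inhibited ones, although the curve serves only as corroboration.

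Set aside candidates active in just one condition, and ship three that clearly exceed both cutoffs.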